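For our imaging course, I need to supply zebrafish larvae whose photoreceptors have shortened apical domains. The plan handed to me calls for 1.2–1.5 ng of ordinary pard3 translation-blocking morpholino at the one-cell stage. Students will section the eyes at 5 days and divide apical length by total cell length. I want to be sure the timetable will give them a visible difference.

The timing concern I remember belongs to caged morpholinos: releasing them shortly before photoreceptors differentiate seems to do little, on admittedly thin evidence. Mine has no cage and is active from injection, so there is no release time to choose. This dose roughly halves the apical fraction at 5 days and largely spares layering and differentiation, which should be easy for students to see. It also causes variable cyclopia, so I'll prepare spare embryos along with controls. I'll inject at the one-cell stage and keep the timetable.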